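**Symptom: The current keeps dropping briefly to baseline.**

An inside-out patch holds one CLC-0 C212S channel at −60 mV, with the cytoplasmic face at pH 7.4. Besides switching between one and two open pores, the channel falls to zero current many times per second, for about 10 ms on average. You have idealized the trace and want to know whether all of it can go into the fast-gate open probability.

**Action: Use the whole record.** Zero-current events mislead when the slow gate contributes to them. That happens frequently in Y512A, where closures beyond about five fast closed-time constants must be excluded. Your channel, however, is C212S, which shows essentially no slow closures at this voltage and pH. These drops are the expected moments when both fast gates happen to be shut. Total the times with zero, one and two pores open, and calculate Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂) as usual.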